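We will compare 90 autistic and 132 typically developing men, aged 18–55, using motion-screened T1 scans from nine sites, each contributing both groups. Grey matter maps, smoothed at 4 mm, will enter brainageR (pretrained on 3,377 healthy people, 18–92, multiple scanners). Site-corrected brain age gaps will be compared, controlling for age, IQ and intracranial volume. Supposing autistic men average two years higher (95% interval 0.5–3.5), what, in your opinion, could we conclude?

The natural reading is that autistic men's brains look about two years older to this model than those of comparable typically developing men.

A model trained elsewhere may predict age less accurately on these scans, but to manufacture that result its technical errors would have to differ by diagnosis. Both groups undergo the same preprocessing and motion screening, and every site contributes both. A general offset therefore cancels, scanner offsets are addressed by site correction, and the usual pull of predictions towards the training mean is handled by adjusting for age. The participants also fall within the training age range. Remaining random error may amount to several years per man, but it is already reflected in the confidence interval.

The reading holds. You could conclude that autism is associated with a modestly higher brain age gap in men like these, at comparable age, IQ and intracranial volume. The best estimate is two years, with average differences from about six months to three and a half years compatible with the data.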